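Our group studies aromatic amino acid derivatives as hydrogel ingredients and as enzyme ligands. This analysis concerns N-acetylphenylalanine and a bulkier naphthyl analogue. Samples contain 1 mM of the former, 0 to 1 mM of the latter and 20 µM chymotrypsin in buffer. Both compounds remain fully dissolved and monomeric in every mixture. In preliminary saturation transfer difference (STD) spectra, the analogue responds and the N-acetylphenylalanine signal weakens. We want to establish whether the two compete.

The analysis will treat a reproducible loss of STD as displacement. That interpretation would be unsafe if these compounds formed gel fibres, which offer no fixed number of sites. An additive can then enter the network and increase the amount of solid while gelator STD falls. In our samples both compounds stay monomeric, leaving the enzyme as the only large binding partner. Its concentration fixes the number of sites, so solid-state spectra and rheology are unnecessary.

1. We will prepare each mixture in triplicate, holding enzyme, N-acetylphenylalanine, pH and temperature constant. Samples will be fresh because chymotrypsin slowly digests itself.

2. We will irradiate the protein near 0 ppm, with a reference at 40 ppm, for times from 0.25 to 6 seconds. The routine enzyme-free blank will reveal any direct irradiation of the ligands.

3. We will integrate resolved peaks for each compound and calculate STD = (I₀ − Isat)/I₀, where I₀ is the reference intensity and Isat is the intensity after saturation.

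4. We will fit STD(t) = STDmax[1 − exp(−kt)] and take STDmax × k as the initial slope. This limits the relaxation and rebinding bias that affects long saturation times.

5. We will divide each N-acetylphenylalanine slope by its value without analogue and plot that ratio against analogue concentration, with replicate uncertainty.

6. We will conclude that the compounds compete if the ratio falls progressively, by more than the replicate scatter, while the analogue shows its own STD. If the ratio passes one half, we will report the concentration at which it does so as an apparent value for these conditions.

The report will describe such a result as displacement from the enzyme. It will carry the usual qualification that competition does not by itself prove that both molecules occupy the same pocket.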